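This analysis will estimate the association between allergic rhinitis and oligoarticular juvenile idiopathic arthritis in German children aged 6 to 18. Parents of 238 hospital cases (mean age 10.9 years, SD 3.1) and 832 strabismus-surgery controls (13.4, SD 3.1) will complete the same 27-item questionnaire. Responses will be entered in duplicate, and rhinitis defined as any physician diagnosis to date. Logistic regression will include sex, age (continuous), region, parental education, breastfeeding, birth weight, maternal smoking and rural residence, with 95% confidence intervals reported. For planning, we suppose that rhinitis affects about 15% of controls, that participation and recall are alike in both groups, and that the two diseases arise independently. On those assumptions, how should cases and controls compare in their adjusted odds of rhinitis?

A case-control comparison works most simply when the exposure is fixed before the disease and both groups have had equal opportunity to acquire it. A diagnosis "to date" is different, because it accumulates through childhood. Your controls have had 2.5 more years to acquire one. If the odds of rhinitis rise by roughly 7–12% per year, that alone would give a crude odds ratio of about 0.75–0.85, making rhinitis look protective.

Your model includes age, so what matters is whether a single linear term removes that bias. Cumulative prevalence probably rises steeply and then flattens, but the groups differ by only 0.8 standard deviations and overlap substantially. They also have the same spread. With roughly bell-shaped age distributions of equal variance, the log odds of being a case is linear in age, which is the form you are fitting. The age limits will distort this a little, but I would expect a residual error of a few percent, well below your sampling error.

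The method also relies on hospital controls representing the population that produced the cases, with a similar chance of being diagnosed. Strabismus has no strong known connection with allergy. Children with arthritis see doctors more often, which could add diagnoses, and some take drugs that could dampen symptoms. However, hay fever is usually conspicuous, both groups are under medical care, and treatment cannot erase an earlier diagnosis. Neither effect seems likely to shift the estimate much.

On your assumptions, cases and controls should have about the same adjusted odds, giving an odds ratio near 1. With about 30 affected cases and 125 affected controls, expect a 95% interval of roughly 0.63–1.6 around that value. Rhinitis will probably look somewhat less common in cases before adjustment, and that deficit should disappear once age enters the model.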